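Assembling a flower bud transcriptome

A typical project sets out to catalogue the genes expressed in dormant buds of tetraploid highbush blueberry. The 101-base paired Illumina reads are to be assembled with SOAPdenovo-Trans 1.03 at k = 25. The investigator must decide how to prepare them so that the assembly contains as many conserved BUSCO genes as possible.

The decisive step is strict trimming. Conventional advice favors a light touch to preserve coverage, and this usually makes Trinity and Trans-ABySS assemblies marginally more complete. With the assembler and settings above, however, light Skewer trimming forfeits roughly half the BUSCO genes that strict Trimmomatic trimming recovers. Residual poor bases may disrupt the assembly graph, or the programs' handling of adapters may be responsible. The following procedure works in either case.

First, run Rcorrector with its default parameters, saving the original reads for any variant analysis. Correction generally raises completeness but is no substitute for trimming. Second, run Trimmomatic with adapter clipping followed by SLIDINGWINDOW:4:15 and MINLEN:30. Third, assemble the survivors. The removal of nearly one read in four is no reason to relax the thresholds.

The assembler also deserves comparison. On strictly filtered reads, SOAPdenovo-Trans can be as complete as Trinity, or more so, at k = 21 or with multiple k-mers, although the latter sometimes reduces contiguity and accuracy. Evaluate both alongside Trinity, supplying corrected, strictly trimmed reads to every SOAPdenovo-Trans run.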